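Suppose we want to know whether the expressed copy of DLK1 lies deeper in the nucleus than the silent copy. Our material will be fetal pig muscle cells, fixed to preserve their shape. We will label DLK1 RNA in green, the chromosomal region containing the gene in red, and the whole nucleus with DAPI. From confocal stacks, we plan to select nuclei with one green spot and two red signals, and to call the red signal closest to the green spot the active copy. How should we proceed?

Assign the active copy just as planned, by taking the red signal beside the green spot. Everything else in the analysis rests on that assignment, and here it is sound.

You should remember when it would go wrong. Some transcripts form a neat, compact spot well away from the gene that made them. H19 does this in the very same tissue. With a probe spanning its exons, about three quarters of single spots lie away from both loci, most likely because the RNA gathers somewhere else after it is made. The nearest allele then need not be the source. That is why an unfamiliar transcript must be checked against its DNA before we trust it.

But look at what we are labelling. It is DLK1, in fetal pig muscle, and in that tissue DLK1 spots stay close to their locus. We already have a suitable tag, so we can get on with the measurement.

First, outline each nucleus in three dimensions from the DAPI channel. Second, find the centres of the green spot and both red signals, converting voxels to micrometres, since the z-step usually differs from the pixel width. Third, label the red signal adjoining the RNA as active and the other as silent. Fourth, measure the shortest distance from each red centre to the nuclear edge. Use red for both copies, so that you compare the same kind of signal. Fifth, subtract the silent copy's distance from the active copy's distance within each nucleus. A positive value means that the active copy lies deeper. Finally, summarize those paired differences for each fetus, and compare across fetuses.

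There is no call for a replacement probe or a separate validation experiment. Use the DLK1 spot to identify the active allele, and report the depths as allele positions.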